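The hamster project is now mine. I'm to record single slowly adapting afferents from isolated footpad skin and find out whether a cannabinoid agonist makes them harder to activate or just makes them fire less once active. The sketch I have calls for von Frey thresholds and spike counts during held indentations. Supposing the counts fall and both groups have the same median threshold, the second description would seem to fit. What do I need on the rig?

My choice between those descriptions would hang on a tie between values that come in fixed jumps. A fiber could become harder to activate and still answer to the same filament. In mouse skin-nerve work, treatments can cut firing with no movement in the von Frey median. The grounds for suspecting hidden shifts are slim, a little mouse data plus the spacing of the filaments, but that spacing will be the same for hamsters, so I'll assume a tie settles nothing.

I need a stimulator that raises force smoothly under feedback. That picks up threshold increases in slowly adapting fibers of mouse glabrous skin. I'll borrow the mouse settings as starting values: a flat 0.8 mm tip, 0 to 100 mN in 10 seconds, and threshold read at the first spike. Held indentations will give me firing separately.

Before recording, I'll write down the smallest rise that would matter. Then I'll calculate agonist minus vehicle, with a confidence interval, for each conduction velocity class. I'll say the fibers "just fire less" only where the ramp interval rules out that rise.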